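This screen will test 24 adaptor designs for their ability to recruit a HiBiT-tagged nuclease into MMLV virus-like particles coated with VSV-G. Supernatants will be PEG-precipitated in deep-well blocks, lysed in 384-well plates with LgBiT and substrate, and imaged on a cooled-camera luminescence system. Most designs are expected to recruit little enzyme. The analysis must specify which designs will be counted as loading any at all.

Every sample is a particle concentrate, and concentrated MMLV/VSV-G particles give lytic HiBiT signal without any tag. Buffer wells and unconcentrated medium from untransfected cells miss this, so empty designs could score as weak hits. We will therefore process three independent untagged-nuclease preparations alongside the designs and image equal volumes at the same dilution. Where these controls make up a substantial share of a reading, the design must clearly exceed their spread and be confirmed by immunoblot. Designs that do not exceed it will be listed as not detected above untagged background.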